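Dear student,

A protein chemist would naturally assume that a thawed sample whose light scattering stays flat has been protected. But a little additive can stop aggregates growing when nearly all the protein is already insoluble. Only measuring what stays dissolved reveals the loss.

Virologists can be similarly reassured when cytomegalovirus binds normally on ice despite an inhibitor. Fewer particles may stay attached at body temperature, possibly because firmer binding is blocked. Each convenient signal asks less than real success does. Now consider your project.

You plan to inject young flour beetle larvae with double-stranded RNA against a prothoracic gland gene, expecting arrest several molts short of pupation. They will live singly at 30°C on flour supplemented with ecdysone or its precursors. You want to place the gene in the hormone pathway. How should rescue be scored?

One extra molt would be your flat trace or cold binding, while sustained development is the harder test. In Drosophila, early sterols can buy a molt despite broadly weakened synthesis, probably through residual activity. I suspect your beetles could likewise point falsely to cholesterol supply, though fly timings won't transfer.

So don't locate the defect by one molt more than vehicle gives. Record each larva's furthest stage on cholesterol, 7-dehydrocholesterol, available late intermediates and ecdysone. First confirm that ecdysone carries them at least two molts onward, then compare every precursor with it there. Complete development on cholesterol suggests supply, a sudden improvement brackets a limiting step, and gradual improvement suggests weakness all along the pathway.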